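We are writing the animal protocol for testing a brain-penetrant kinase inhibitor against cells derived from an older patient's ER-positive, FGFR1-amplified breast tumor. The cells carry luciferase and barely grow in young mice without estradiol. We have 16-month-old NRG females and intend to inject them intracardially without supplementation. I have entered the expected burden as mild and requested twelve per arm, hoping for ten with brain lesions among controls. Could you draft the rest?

Change the expected burden first. Prepare for metastases outside the brain in most or all of these mice, along with frequent brain disease. Cells that need estradiol in a young animal can grow without it in an old one, and ovariectomy need not slow them. The evidence comes mainly from one line in small NSG cohorts, so your cells and strain need a pilot.

1. Separate age from hormone status in that pilot. Use four groups: young ovariectomized, young ovariectomized with estradiol, aged intact and aged ovariectomized. Take the main study's rates from the matching aged group. Check inhibitor tolerability in old mice too, as toxicity could cut dosing short.

2. Write systemic humane endpoints with your veterinarian, covering weight, body condition, breathing, mobility and body signal. These may be reached before any neurological endpoint. Reserve several months, since brain lesions advance more slowly than in young supplemented hosts.

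3. Request more animals. Calculate N = k/(s × p), with k affected survivors, survival s and incidence p among survivors. Expect to lose about a third to age, and possibly half. Starting from s = 0.65 and p = 0.8, twelve mice yield only about six affected survivors. You need 20 per arm to expect ten, or 25 for a 90% chance of at least ten.

4. Quantify head and body separately, accepting only signals that climb over time above a tumor-free animal's background. Confirm brain disease through blinded counts of parenchymal lesions in spaced sections, and inspect other organs ex vivo.

5. Assess the drug in both compartments. A target that matters only in the brain of young supplemented mice may matter throughout an old animal.

Finally, describe any outgrowth as occurring without supplementation. Other tissues still make estrogen after ovariectomy, so you will not have shown complete estrogen independence.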